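A normal-sized band on a blot is expected from a mouse with one engineered chromosome, because the other chromosome supplies it. That band can conceal an extra normal copy left beside the mutation. Sequencing misses the duplication for the same reason, whereas measuring copy number exposes it.

Cell biologists time protein export by freeing tethered cargo with biotin. Long starvation can delay this reporter while other assays show normal transport, possibly because release itself slows. More cargoes on that tether cannot settle the matter. In both cases, the second check inherits the first one's blind spot.

Exercise.

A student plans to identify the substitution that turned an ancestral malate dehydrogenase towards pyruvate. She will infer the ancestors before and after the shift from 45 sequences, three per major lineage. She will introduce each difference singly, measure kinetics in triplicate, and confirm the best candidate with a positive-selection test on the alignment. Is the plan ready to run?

Solution. Not yet, because discovery and confirmation rest on the same input, and errors in that input will pass through both. The 45 sequences are her tether. If their carriers gained a residue separately, reconstruction may report one early gain. Like the reassuring band, a successful mutant appears under either history, so she could credit a latecomer and overlook the real cause.

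Reproducing a shift does not date a substitution. She should first add all usable homologs, including transcriptome sequences and early branches within each lineage, then rebuild the tree and list the differences again. Early branches lacking the residue, with separate nested clades carrying it, suggest convergence. Until dense sampling supports its placement, she should call it only "sufficient".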